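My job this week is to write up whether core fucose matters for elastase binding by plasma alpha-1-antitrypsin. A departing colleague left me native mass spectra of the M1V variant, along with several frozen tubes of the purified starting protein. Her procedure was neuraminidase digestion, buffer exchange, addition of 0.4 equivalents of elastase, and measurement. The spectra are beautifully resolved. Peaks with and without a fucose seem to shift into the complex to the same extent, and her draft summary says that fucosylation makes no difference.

The sialic acids came off before the elastase went in. That matters because core fucose at Asn271, in precursor numbering, seems to work indirectly, by positioning the glycan's outer arms near the reactive center loop. The mechanism rests on simulations, but desialylation does abolish the M1V advantage. Her matching ratios are therefore what I would expect even if fucose matters in plasma. Seeing the fucose in the spectrum only tells me that it is still attached.

The essential job is to put the undigested protein back into the comparison.

1. I will split the starting protein, desialylate one half, and give both halves the same substoichiometric elastase dose, in at least three independent experiments. I will confirm complete digestion carefully, since one sialic acid at 291 Da resembles two fucoses at 292 Da.

2. Wherever peaks resolve, I will pair M1V glycoforms differing only by 146 Da. I will keep out any M3, which is 14 Da lighter and lacks the effect.

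3. I will calculate R = complex intensity/free inhibitor intensity, followed by F = R(monofucosylated)/R(non-fucosylated). I expect F above one in untreated protein and near one after digestion. A pair can share a reference only if F and its uncertainty fit within our tolerance around one. A high digested value would send me looking for residual sialic acid or adducts.

4. To establish linkage, I will treat another aliquot with neuraminidase and galactosidase. Antennary fucose protects a galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, N-acetylglucosaminidase widens the gap to about 365 Da.

5. I will locate the fucose by glycoproteomics, expecting mostly core fucose at Asn271 and antennary fucose mainly at Asn107.

For now, I will restrict her conclusion to desialylated M1V. Any statement about plasma protein must come from the untreated aliquots, and I will not present these ratios as binding constants.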